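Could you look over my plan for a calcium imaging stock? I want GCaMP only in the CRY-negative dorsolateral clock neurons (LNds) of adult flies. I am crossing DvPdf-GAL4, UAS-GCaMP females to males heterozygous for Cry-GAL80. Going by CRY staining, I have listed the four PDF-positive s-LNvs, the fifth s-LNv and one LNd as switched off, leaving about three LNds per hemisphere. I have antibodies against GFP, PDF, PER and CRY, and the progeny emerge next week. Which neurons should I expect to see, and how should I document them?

Expect to lose only two of those nine cells, rather than six. GAL80 has to bind GAL4 to inhibit it, so a cell can contain CRY and still make too little GAL80 to shut down a strong driver. Even a promoter that labels a cell visibly through GAL4 amplification may supply too little.

1. Make a table of cell groups, recording driver strength and whether CRY protein is detectable in each. Give the large ventrolateral neurons their own row.
2. Provisionally mark CRY-positive, moderately driven cells as lost, CRY-negative cells as retained, and the most strongly driven cells as possible escapers. With your pairing and one GAL80 copy, the fifth s-LNv and CRY-positive LNd should go dark. The four PDF-positive s-LNvs should stay labelled, and the CRY-negative LNds probably will too.
3. Image the exact genotype you will record from beside siblings without GAL80, using identical settings. This is the decisive step. Detect GCaMP with anti-GFP, and identify cells independently with PDF, PER or CRY staining.
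4. Score projections too, since one missing cell body is within ordinary counting variation. Fibres from the fifth s-LNv and CRY-positive LNd should vanish, while the neighbouring PDF-positive dorsal projection persists.
5. Remove the escapers, because your experiment requires it. I would add Pdf-GAL80, which does block DvPdf-GAL4 in PDF neurons. You could also try a second Cry-GAL80 copy. Image again after either change.
6. Attribute your recordings to the cells you actually see. Until the escapers are gone, describe the stock as labelling PDF neurons plus CRY-negative LNds.

These expectations rest on qualitative imaging, and retention is less firmly established for the LNds, so check them carefully with anti-CRY. A low ratio of GAL80 to GAL4 is the likely reason for escape, but it has not been measured. Repeat the check if you change the driver, insertion or dosage.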